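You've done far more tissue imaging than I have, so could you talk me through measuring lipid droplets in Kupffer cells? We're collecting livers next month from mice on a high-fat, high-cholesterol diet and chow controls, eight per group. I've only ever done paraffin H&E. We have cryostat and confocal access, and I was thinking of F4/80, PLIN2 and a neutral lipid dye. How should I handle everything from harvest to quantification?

Use fixed frozen sections, because paraffin processing extracts the lipid. Your three markers are a good choice, and the main challenge will be separating Kupffer cell droplets from those in the fatty hepatocytes pressed against them.

Harvest at a consistent time of day, alternating groups. Perfuse gently with PBS, take the same lobe each time, and save pieces for H&E and snap freezing. Fix 3 mm slices in 4% PFA overnight at 4°C, move them through 15% and 30% sucrose until they sink, then freeze in OCT and store at minus 80°C. Cut 10 to 15 µm sections onto charged slides at about minus 20°C, going colder if fatty tissue smears. Practise on a spare liver before harvest, since F4/80 may need shorter fixation.

Block in 5% donkey serum with 0.1% saponin, keeping saponin in the antibody steps and avoiding alcohols and Triton. Incubate with rat anti-F4/80 and rabbit anti-PLIN2 overnight at 4°C, starting around 1:200. Follow with cross-adsorbed red and far-red secondaries, then 1 µg/mL BODIPY 493/503 and DAPI for 30 minutes. Use an aqueous, non-hardening mountant and image within a couple of days. Include unstained and secondary-only sections from both diets, as these macrophages can be strongly autofluorescent. Skip Sudan Black quenching, because it stains lipid.

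F4/80 also labels recruited macrophages, which increase on this diet. Staining an adjacent section with TIM4 in place of F4/80 will identify the long-term residents, while CLEC4F includes monocyte-derived Kupffer cells too.

Collect 63x stacks at 0.3 to 0.5 µm steps, choosing fields blind on the F4/80 channel and covering periportal and pericentral areas. Aim for 50 to 100 cells per mouse. Segment them in 3D, fill internal holes, and measure PLIN2-coated lipid volume per cell volume. Report uncoated lipid separately, since much may be lysosomal. Score crown-like structures separately too, because they surround dead hepatocytes' fat. Compare groups using one value per mouse.

PLIN2 can also appear to ring lysosomal lipid in cultured macrophages loaded with a cholesterol derivative, though this is unsettled and may not hold in liver. Check a few sections per diet by adding goat anti-LAMP1, with a 405 secondary replacing DAPI. If coated objects often have a LAMP1 ring in single slices, use that panel throughout and report them separately from droplets.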